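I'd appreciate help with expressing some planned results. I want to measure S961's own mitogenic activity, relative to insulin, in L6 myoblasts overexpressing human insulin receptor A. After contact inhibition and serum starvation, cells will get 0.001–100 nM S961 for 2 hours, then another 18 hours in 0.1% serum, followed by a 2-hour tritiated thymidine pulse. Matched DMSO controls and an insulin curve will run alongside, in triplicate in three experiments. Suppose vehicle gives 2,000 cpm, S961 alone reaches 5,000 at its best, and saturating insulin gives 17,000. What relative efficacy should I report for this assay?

Both responses sit on a background of DNA synthesis that occurs without added ligand. That background does not cancel in a raw ratio, so 5,000/17,000, or 29%, would overstate efficacy. Subtracting vehicle leaves 3,000 cpm for S961 and 15,000 cpm for insulin. Counting efficiency and thymidine specific activity are shared multipliers and do cancel, provided the insulin wells have the same DMSO and schedule.

One possible mismatch is that high insulin concentrations also activate the IGF-1 receptors of L6 cells, enlarging the denominator. With receptor A overexpressed, however, insulin should approach its plateau at low nanomolar concentrations, where that contribution is small. Even to raise the answer to 30%, a third of insulin's net response would have to come from this route. That is unlikely unless the curve shows a second rise at high doses, and it would affect receptor attribution more than the comparison in this assay.

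Timing could also differ, since a two-hour pulse samples only part of S phase. Both ligands act on identically arrested cells through the same receptor, though, and S phase lasts much longer than the pulse, so a modest delay is unlikely to explain a fivefold difference.

The relative efficacy to report is (5,000 − 2,000)/(17,000 − 2,000), or 20% of insulin's maximal stimulation of thymidine incorporation, indicating partial agonism in these cells. It should be calculated within each experiment and quoted with the S961 concentration giving the peak. The corresponding responses are 2.5-fold and 8.5-fold over vehicle.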